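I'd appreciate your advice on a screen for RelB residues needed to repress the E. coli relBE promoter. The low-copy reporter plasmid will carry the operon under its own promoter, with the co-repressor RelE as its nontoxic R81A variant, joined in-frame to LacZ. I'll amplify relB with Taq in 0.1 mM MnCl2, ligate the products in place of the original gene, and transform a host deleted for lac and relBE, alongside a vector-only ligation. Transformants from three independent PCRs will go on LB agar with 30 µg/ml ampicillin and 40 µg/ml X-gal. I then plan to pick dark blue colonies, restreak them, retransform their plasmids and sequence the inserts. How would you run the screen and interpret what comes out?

A colour screen needs a repressed starting state, so I first wonder whether RelE can still act as co-repressor while attached to a large LacZ tetramer. It would have to lose most of that activity to erase the contrast. R81A impairs RNA cleavage while preserving RelB binding, the DNA contacts are made by RelB, and only a few working complexes are needed for a low-copy operator. Autoregulation also supplies more repressor when repression weakens. I think complete failure unlikely, and plating the unmutated construct will establish the baseline.

The method also relies on colour tracking promoter activity. Because relE translation is coupled to relB, stops and frameshifts may reduce fusion output while abolishing repression. That affects which null alleles I recover, but does little to undermine dark blue missense hits. Likewise, plasmids lacking relB may be blue, which the vector-only ligation and an insert check will address.

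I would run the screen as planned, expecting mostly pale colonies and a minority of darker ones. I would score them beside the parent at a fixed time, before X-gal colour saturates, then restreak, retransform and sequence, including the promoter. I would prioritise single substitutions, especially those recurring across independent PCRs, separate multiple mutations and quantify repression by β-galactosidase assay. Hits should cluster in the N-terminal ribbon-helix-helix domain, affecting DNA contact or dimerisation, with some possibly affecting RelE binding. A RelB immunoblot and binding assays would distinguish those defects from simple instability.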